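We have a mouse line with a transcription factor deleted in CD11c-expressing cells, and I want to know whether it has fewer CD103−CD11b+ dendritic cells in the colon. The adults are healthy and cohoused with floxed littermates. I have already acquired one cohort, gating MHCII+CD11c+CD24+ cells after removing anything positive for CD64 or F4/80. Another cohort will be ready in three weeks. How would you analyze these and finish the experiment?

Change the panel for the next cohort, because your present stain cannot say which cell type the deletion affects. The colon has atypical CD11c+CD24+ macrophages without CD64 or F4/80, and adding CD88 or CX3CR1 will not catch them. Together with a CD14+ dendritic cell (DC) subset, they normally fill about 30% of your gate. A CD14 dump would remove both.

Stain for CD14 and CD26 in separate colors and examine them jointly after your CD103−CD11b+ gate. Alongside staining controls, let CD103+ DCs mark the CD14−CD26+ position and ordinary macrophages mark the CD14+CD26− position. Your DCs are the CD14−CD26+ and CD14+CD26+ cells, while CD14+CD26− cells are the atypical macrophages.

For each animal, multiply the parent count by its own summed DC fraction. Compare all three populations between genotypes, using the same colon region throughout.

Describe the first cohort as "CD64−CD103−CD11b+ mononuclear phagocytes," stating that this probably overcounts recovered DCs. Do not subtract a standard percentage. Only one laboratory's evidence supports these identities so far, so confirm on sorted cells that the macrophages are vacuolated and strongly phagocytic.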